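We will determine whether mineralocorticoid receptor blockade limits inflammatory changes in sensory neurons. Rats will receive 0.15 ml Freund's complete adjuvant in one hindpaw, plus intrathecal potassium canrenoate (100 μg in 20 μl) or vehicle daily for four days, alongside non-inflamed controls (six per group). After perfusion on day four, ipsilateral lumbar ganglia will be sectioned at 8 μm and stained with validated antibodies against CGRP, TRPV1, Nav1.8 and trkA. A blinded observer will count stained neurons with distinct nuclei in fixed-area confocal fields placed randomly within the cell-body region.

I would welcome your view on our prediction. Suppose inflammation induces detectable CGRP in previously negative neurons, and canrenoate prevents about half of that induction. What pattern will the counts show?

Let's write the count as neurons per field multiplied by the fraction that stain. We care about the fraction, so if we got a wrong answer despite good antibodies and blinding, the unseen culprit would probably be neuronal density.

How far would density have to move? As a rough illustration, take 100 neurons per field, with 35 positive in controls, 51 after inflammation and 43 with canrenoate. To mimic that drug effect, canrenoate would have to reduce density by about 16%, and to hide it, raise density by nearly 20%. Four days of paw inflammation isn't expected to kill ganglion neurons on that scale, nor is there good reason to expect it from this dose of canrenoate. The gross swelling is in the paw, far from our sections. Random fields within the cell-body region turn uneven packing into scatter without favouring a group. Counting all nucleated neurons in the same images would be an easy confirmation.

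Could we instead lose positives because CGRP is transported away and released faster during inflammation? That can affect staining intensity, but our premise is that previously negative neurons become detectable. Cancelling that gain would require a similar number of established CGRP neurons to fall below detection, which is unlikely during sustained inflammation, when synthesis rises. Requiring a distinct nucleus also limits overcounting of any enlarged cell bodies.

So we expect the fewest CGRP-positive neurons per field in non-inflamed controls, the most with adjuvant plus vehicle, and a count roughly halfway between with adjuvant plus canrenoate. It is the excess over control that halves, so the treated group stays above baseline, and that smaller gap will be harder to resolve than the full induction. TRPV1, Nav1.8 and trkA may follow, but the assumption about CGRP doesn't determine their counts.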